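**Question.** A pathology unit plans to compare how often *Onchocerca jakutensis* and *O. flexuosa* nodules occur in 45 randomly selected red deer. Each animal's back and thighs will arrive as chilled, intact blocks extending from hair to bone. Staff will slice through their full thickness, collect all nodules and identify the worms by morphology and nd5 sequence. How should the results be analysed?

**Model answer.** Choosing visibly affected deer would inflate both frequencies, but selection here is random.

The samples are cut from a larger whole, which can distort a comparison if the tissue removed differs from the tissue kept. A dissected retina, for instance, seems more densely populated when its sparse rim is lost. In deer surveys, skinning does the damage: *O. jakutensis* nodules follow the hide while *O. flexuosa* nodules mostly stay in the back-muscle fascia, so hides alone understate the latter.

That bias requires one layer to be left behind. Blocks running from hair to bone contain both skin and fascia, and the full thickness is searched, so both species are available for counting.

The ordinary analysis therefore applies. Classify each deer as having nodules of one species, the other, both or neither. Report each species' proportion out of 45 with a binomial confidence interval, and compare them with an exact McNemar test, since the observations are paired.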